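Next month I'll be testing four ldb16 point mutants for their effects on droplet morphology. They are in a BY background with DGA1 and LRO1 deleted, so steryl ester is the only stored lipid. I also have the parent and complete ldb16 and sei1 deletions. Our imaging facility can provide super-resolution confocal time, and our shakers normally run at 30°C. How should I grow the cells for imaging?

The sizes you measure come from whatever droplets the cells build during growth, and at 30°C your strain can build only a few small ones. Even complete seipin loss can then look mild, so a damaged allele could pass as normal. At 37°C there are more droplets, and Sei1 and Ldb16 mutants show a pronounced defect. That probably owes something to additional steryl ester, although heat or altered membrane lipids may increase the need for seipin.

Set a shaker to 37°C and 200 rpm. From overnight precultures, start all seven strains at OD 0.1 in synthetic medium with 20 g/L glucose and no inositol. Twenty-four hours is enough. Include a 30°C set once for comparison, and check viability before staining with 1 µg/mL BODIPY 493/503.

Plot diameters in 0.05 µm bins, watching for both very small and supersized droplets. Unless the deletion controls are already clearly abnormal at 30°C, base your scoring on 37°C. Report an allele as having no detectable defect only if sei1Δ and ldb16Δ clearly differ from the parent in that run.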